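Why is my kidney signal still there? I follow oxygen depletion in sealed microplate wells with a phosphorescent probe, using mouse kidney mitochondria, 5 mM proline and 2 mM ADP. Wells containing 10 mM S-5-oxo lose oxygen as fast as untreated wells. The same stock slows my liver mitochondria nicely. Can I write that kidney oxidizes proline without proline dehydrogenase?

No, because that pattern is expected even when both organs use the enzyme. S-5-oxo at 10 mM inhibits in liver yet has little effect on kidney respiration, so your liver control only shows that the stock works. Set up fresh wells with 0, 2, 5 and 10 mM tetrahydro-2-furoic acid (THFA), which is effective in both tissues. Leave proline unchanged and compare initial oxygen depletion rates. Progressive slowing points to proline dehydrogenase. The tissue difference has not been widely examined, so confirm by measuring enzyme inhibition in permeabilized kidney mitochondria.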